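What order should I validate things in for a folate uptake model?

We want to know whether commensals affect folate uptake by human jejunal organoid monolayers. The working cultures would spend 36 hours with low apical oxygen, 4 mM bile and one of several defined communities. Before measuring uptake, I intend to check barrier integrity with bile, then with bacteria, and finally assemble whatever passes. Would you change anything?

Best answer: Barrier readings for bile and bacteria separately do not reliably predict the reading for both. In primary duodenal co-cultures with low apical oxygen, 4 mM bile kills most cells within a day, and a commensal community breaks the barrier. Given together, they leave the cells alive and the barrier tight. If your jejunal cells behave likewise, your sequence would discard a usable model before you had assembled it.

For each community, set up one plate with triplicates of four conditions: neither ingredient, 4 mM bile, bacteria, and both added at once. Use the oxygen conditions of the uptake experiment. At 24 and 36 hours, read Lucifer Yellow permeability and live/dead staining, allowing inserts for each time. Include the stain because a dead sheet of cells can look intact.

The comparison that matters is both ingredients against neither. If the combined wells are worse, try 0, 2, 4 and 8 mM with bacteria present and take the passing dose closest to 4 mM. If they match, measure folate uptake at 4 mM, however poorly the single-ingredient wells fare.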